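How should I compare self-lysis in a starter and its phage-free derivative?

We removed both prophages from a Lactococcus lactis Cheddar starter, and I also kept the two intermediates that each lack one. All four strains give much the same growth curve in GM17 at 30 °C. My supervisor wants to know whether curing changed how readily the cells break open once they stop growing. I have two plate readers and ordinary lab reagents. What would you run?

Run the strains at 30 °C and 37 °C, each with and without 0.05% Triton X-100, and make detergent-free 37 °C a main comparison. Plain buffer at 30 °C may give too little lysis to separate them. Triton speeds things up, but it permeabilizes membranes and can erase any difference that depends on them. Warming increases lysis without detergent.

Harvest at least three independent cultures per strain at an OD600 near 0.6. Wash in 50 mM potassium phosphate, pH 7.0, resuspend in it to about 0.7, and split four ways, with one plate per temperature. Read every 15 minutes and calculate percentage lysis as 100 × (1 − ODt/OD0) from blank-corrected current and starting readings. Judge strain gaps within each condition against culture variation, then repeat another day.

A gap confined to plain buffer hints at the membrane, though it does not prove that explanation. One that survives Triton favours the wall or its hydrolases. Test your intermediates in whichever condition separates parent from cured strain, and confirm the responsible prophage by restoring it.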